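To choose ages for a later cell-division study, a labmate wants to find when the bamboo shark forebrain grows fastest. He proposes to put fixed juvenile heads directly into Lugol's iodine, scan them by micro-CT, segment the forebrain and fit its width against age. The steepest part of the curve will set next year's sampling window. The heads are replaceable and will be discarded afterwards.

The sampling window will be only as reliable as the forebrain outlines, and this plan leaves a possible source of error in each eye. Lenses stain densely with iodine and can produce artefacts, though the evidence goes no further than anecdotes involving goldfish and bamboo sharks. If outlines are distorted more at some ages, the apparent growth peak could move.

Before staining, he should make a short cut at each corneal border, free the lens from its suspensory ligament and muscle, and take it out, leaving the cup. Were the eyes needed or the heads unique, he would first compare back-to-back scans of a stained spare with and without lenses at matching settings. He should also correct for shrinkage by region, since widths fall by about a sixth on average.

Why would lenses disturb a scan? The likely explanation, still unconfirmed, is that their iodine filters out lower-energy X-rays and hardens the beam.

He should remove the lenses and confirm that slices near the orbits are clean before fitting the curve.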